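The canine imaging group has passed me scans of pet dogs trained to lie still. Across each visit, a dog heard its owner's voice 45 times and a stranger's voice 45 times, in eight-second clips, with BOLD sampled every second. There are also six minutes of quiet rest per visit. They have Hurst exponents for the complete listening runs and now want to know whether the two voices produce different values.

I should compare the voices with each other and with equally chopped rest, one region at a time. Joining clip-length pieces will probably raise H above the complete-run figure and towards segmented rest. Against their existing numbers, both voices could seem to increase persistence through processing alone.

I will join eight samples from each onset, in order, for 360 points per voice, and make a matching series from shuffled eight-sample pieces of rest. Each gets demeaned, cumulatively summed and quadratically detrended in windows of width s. I will average the root-mean-square residual, F(s), across visits and read H from its log–log slope, using small scales where all three curves are straight. Fully scrambled samples ought to return about 0.5.

A real voice effect could survive locally while vanishing in the brain average. It would reflect short-scale structure only. I am also borrowing from slim human evidence, so I will plot joined against intact values for these dogs, especially in auditory cortex, where strong engagement might prevent the rise.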